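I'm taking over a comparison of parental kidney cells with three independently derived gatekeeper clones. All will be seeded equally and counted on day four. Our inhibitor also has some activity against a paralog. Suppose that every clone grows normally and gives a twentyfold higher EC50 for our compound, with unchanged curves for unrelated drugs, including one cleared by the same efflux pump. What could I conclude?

Increased efflux is the obvious concern, but it should shift the other pumped drug too.

An edited enzyme judged by total output does make me wonder about substitutes. Azotobacter stripped of two nitrogenases can keep reducing acetylene with its third, possibly by using a different cofactor. Cells with a weakened gatekeeper kinase may similarly fall back on a paralog, and if the drug hits that, resistance shrinks or reverses. To mislead me, though, this has to hide the resistance. Here I'd have a strong, specific shift, which that bias could only have reduced.

I'd accept the standard interpretation, report the EC50 ratio with its confidence interval, and conclude that the compound slows parental growth through the intended kinase.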